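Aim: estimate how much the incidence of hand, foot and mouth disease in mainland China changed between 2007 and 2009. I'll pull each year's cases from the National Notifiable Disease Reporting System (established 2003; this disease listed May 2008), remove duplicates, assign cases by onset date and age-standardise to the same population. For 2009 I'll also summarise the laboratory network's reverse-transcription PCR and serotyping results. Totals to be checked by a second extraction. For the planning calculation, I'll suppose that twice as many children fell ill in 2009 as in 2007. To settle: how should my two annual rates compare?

A reported rate is the true rate multiplied by the fraction of illnesses that reach the database. With a nearly unchanged child population, the expected ratio is therefore two times the 2009 reporting fraction divided by the 2007 fraction.

Those fractions are unlikely to be similar. The system existed in 2007, but this disease was not listed until May 2008, so any 2007 records came from voluntary or local reporting, whereas reporting was compulsory throughout 2009. As a rough illustration, capturing 2% of one million illnesses gives 20,000 records, while capturing 15% of two million gives 300,000. A doubling then appears as a fifteenfold rise. Even a twofold improvement in capture would contribute as much as the real change. Deduplication, age-standardisation and a second extraction cannot recover unreported cases, and 2009 laboratory results cannot supply a 2007 baseline.

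Better surveillance might also suggest that the rise around 2008 was entirely artificial. That does not follow, since a real epidemic and increased reporting can coincide, and here the doubling is assumed.

The calculated 2009 rate should be far more than twice the 2007 rate, plausibly ten times or more, and the ratio will be undefined if no 2007 records are held. It cannot measure the change in incidence. Estimating that requires a source with stable ascertainment in both years, such as records from the same hospitals using consistent diagnostic criteria. Otherwise, the national series should start with 2009, the first full year of compulsory reporting.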